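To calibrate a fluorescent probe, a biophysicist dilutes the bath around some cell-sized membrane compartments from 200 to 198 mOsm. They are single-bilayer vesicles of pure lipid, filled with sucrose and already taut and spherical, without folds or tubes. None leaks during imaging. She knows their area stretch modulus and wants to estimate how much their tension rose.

Dilution can mislead in living cells, which may buffer even halved osmolarity, although reports are mixed and each cell system needs checking. These taut vesicles have neither spare membrane nor volume regulation, so the ordinary calculation applies.

Water enters until concentrations nearly match. Neglecting the small pressure difference, volume grows by the factor 200/198. A sphere's area scales as volume to the two-thirds power, giving a strain of (200/198)^(2/3) − 1, or about 0.0067. Multiply that strain by the stretch modulus to obtain the tension increase.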